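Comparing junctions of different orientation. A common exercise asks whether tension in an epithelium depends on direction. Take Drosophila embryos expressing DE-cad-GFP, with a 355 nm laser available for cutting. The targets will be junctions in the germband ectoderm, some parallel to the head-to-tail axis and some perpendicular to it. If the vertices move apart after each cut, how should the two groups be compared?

Outward recoil in the germband is evidence of junctional tension, and the standard analysis applies. A tensed junction pulls its vertices together. Once it is severed, the surrounding tissue draws them apart at an initial speed approximately equal to the lost tension divided by the local drag.

A different reading is needed in the neighbouring amnioserosa when it is fully elongated. Its cells are thin, and many nuclei extend beneath the junctions. Movement there is usually inward, and the occasional outward response is linked, by correlation alone, to cutting a nucleus. The targets in this exercise are in the germband, a columnar tissue whose recoil is the reference for true junctional tension. The junction marker therefore supplies what is needed.

1. Mount embryos of the same stage with the germband facing the objective, and focus on the adherens junctions.
2. Choose a junction and record its angle to the head-to-tail axis. Select similar lengths for the two groups.
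3. Record several frames to establish the starting distance between its vertices, L₀.
4. Cut the midpoint, keeping the laser settings the same throughout the experiment.
5. Continue imaging at short, fixed intervals, and measure the vertex distance L(t) in each frame.
6. Plot L(t) − L₀ against time. Fit a line to the earliest, approximately straight part, and take its slope as the initial recoil speed. Later movement increasingly reflects tissue stiffness and the wound response.
7. Repeat across embryos for both orientations, treating the embryo as the independent replicate.

For junctions with similar drag, the ratio of initial speeds estimates the ratio of tensions. A group that recoils twice as fast thus carries about twice the tension. Report the mean speed for each orientation with its confidence interval, and assign the higher tension to the group that recoils faster.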